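A virologist would naturally assume that a cap-binding mutant reveals what cap binding does. Yet one influenza polymerase mutant that cannot grip the caps on RNA also loses its association with the host's transcribing enzyme. It moves faster through the nucleus, probably partly for that reason. A cleaner mutant moves normally.

Bacterial geneticists face something similar when they mutate a small regulatory RNA and make a matching repair in its target. If the mutated bases served two sites, one repair may not suffice, and true pairing is rejected. In each field, a precise change has wider consequences than intended.

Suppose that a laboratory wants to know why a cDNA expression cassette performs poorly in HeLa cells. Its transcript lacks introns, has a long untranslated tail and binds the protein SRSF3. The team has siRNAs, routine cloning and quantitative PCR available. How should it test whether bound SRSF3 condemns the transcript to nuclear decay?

The test requires breaking one connection, and the handiest tool may sever others. Silencing SRSF3 resembles the first polymerase mutant: besides the intended binding, a partner is lost. In HeLa cells, the knockdown also lowers NEXT, a complex that feeds RNA to the nucleus's degrading machinery. The transcript could accumulate for that reason alone, and bound SRSF3 would be wrongly blamed.

The nearest thing to the cleaner mutant is a cassette with altered SRSF3 binding sites, tested in undepleted cells. It should decay more slowly if targeting is direct. Follow nuclear and cytoplasmic RNA, since SRSF3 also assists export. Any accompanying knockdown needs a blot for NEXT's three proteins, RBM7, ZCCHC8 and MTR4, and if they fall, the report should name lost decay machinery as a possible explanation.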